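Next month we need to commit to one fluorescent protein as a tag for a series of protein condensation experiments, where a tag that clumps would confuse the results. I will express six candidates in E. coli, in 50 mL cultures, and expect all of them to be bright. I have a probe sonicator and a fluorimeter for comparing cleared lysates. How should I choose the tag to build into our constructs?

Start with B-PER detergent and leave sonication out of the main screen. A brilliant culture can hold mainly insoluble protein, and practical experience is that sonicating can shift aggregates into the cleared lysate, flattering the very tag you want to avoid.

Grow and store replicates alike, alongside mEGFP and empty-vector controls. Resuspend each gram of wet cells in 4 mL of B-PER, rock for 15 minutes, and clear for 10 minutes at more than 20,000 × g. Bring each pellet to its supernatant's volume. Using blank-corrected readings in the linear range, score each tag as supernatant divided by the sum of both fractions. Poor mEGFP recovery means that lysis needs improving for all samples.

Experience with this effect is mixed across labs, so before eliminating any tag, split a few cultures and mEGFP, sonicate one half instead, and spin both alike. Should sonication raise a score, use size-exclusion chromatography to see whether the gain is aggregates or normal-sized protein that B-PER missed.

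Keep the ranking tentative, because good extraction doesn't establish a monomer. Commit to the highest-ranked tag that also runs as one by size exclusion.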